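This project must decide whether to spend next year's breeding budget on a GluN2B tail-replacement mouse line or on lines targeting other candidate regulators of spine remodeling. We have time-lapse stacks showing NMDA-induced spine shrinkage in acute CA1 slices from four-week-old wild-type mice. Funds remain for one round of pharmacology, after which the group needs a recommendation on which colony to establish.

The recommendation will rest on blocking agonist binding to GluN2B. Slices will receive vehicle or the competitive antagonist conantokin-G at 2 µM, starting 40 minutes before baseline and continuing throughout. We will compare fractional volume loss at 50–60 minutes across animals, and substantial protection will favor the GluN2B line, which would also check the peptide's incompletely characterized selectivity. Ro 25-6981 will not inform the decision. Shrinkage requires binding but no ion flow and persists even when that allosteric drug halves the current, so it could make us reject the right colony.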